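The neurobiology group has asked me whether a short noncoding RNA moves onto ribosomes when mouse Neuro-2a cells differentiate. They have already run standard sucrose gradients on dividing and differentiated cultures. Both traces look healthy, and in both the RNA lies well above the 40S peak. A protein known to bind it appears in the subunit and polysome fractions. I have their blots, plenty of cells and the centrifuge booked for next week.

A gradient shows only the contacts that outlast lysis and centrifugation. Since this RNA has separated from its partner, I may be looking at breakage in both cultures. A spin of about 16 hours will resolve the light particles so I can check that separation.

My main decision is how hard to fix. A mild translation factor recipe could leave me with the same false negative, and I may need about 2% formaldehyde. That amount was worked out for just one RNA in one line, so I will test 0, 0.5, 1, 2 and 3% in both cell states.

1. I will give two 80% confluent 15 cm dishes per condition 100 µg/mL cycloheximide for 5 minutes, maintaining it thereafter.
2. I will rock them with methanol-free formaldehyde in serum-free medium for 10 minutes at room temperature, add glycine to 100 mM, and promptly harvest and wash in cold PBS.
3. The cells go into 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl with DTT and inhibitors, followed by 0.5% each of Triton X-100 and deoxycholate.
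4. They get five 10-second rounds of microtip sonication on ice at around 30%. Fixed cells are hard to open, and their polysomes will come through.
5. After a cold 10-minute clearing spin and 0.45 µm filtration, I will run 10–50% sucrose.
6. Each 400 µL fraction gets 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT, plus 0.4 mg proteinase K. It shakes for an hour at 42°C and another at 55°C before RNA purification. Separate immunoblot aliquots get 15 minutes at 95°C.

Using rRNAs to identify peaks, I will plot target signal at 40S and heavier, over total signal, against dose. I want the plateau or, failing that, the highest dose with good lysis. Broadening alone will not make me back off.

The partner should now follow the RNA, eIF3 should remain concentrated at 40S, and an unrelated small RNA should stay light. I will also blot for ribosomal proteins in unfixed pulldowns of aptamer-tagged RNA and aptamer alone. My report will compare comigration between states without claiming absolute occupancy.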